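Taking away part of a system can do more harm than taking away all of it, because what stays behind may interfere.

Geneticists meet this in enhancers, the DNA switches that control genes. Mutating one protein's binding sites can silence a switch, yet mutating a second protein's sites as well turns it back on. The first protein's job was to hold off the second, a repressor.

Likewise, trimming part of a protein region can abolish function while deleting the whole region restores some, possibly because the stump misfolds. In both cases, the larger loss is a poor guide to the smaller.

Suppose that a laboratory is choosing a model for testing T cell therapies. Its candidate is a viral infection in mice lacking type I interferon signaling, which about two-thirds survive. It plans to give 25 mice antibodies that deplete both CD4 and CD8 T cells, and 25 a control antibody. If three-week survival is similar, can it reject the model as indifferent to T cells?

That would be like judging the enhancer from its double mutant alone. T cell subsets can restrain each other and injure tissue, so either might be harmful when left on its own. Mice lacking both can survive significantly better than mice lacking either, and the laboratory could discard a model in which both matter. The mechanism is unknown, and several other models show no reversal, so it needs checking.

Combined depletion is therefore an unreliable first screen. Run control, CD4-depleted, CD8-depleted and doubly depleted groups together. Weigh daily, maintain depletion through recovery, and measure tissue virus at about three weeks. Dismiss T cells only if the confidence intervals for all three depletions exclude worthwhile effects on survival, recovery and clearance.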